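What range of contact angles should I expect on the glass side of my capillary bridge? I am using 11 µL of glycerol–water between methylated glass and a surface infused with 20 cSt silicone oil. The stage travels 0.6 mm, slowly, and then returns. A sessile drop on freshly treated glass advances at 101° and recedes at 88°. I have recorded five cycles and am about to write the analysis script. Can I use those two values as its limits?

Leave the glass angle unconstrained, and fit angle and radius independently at both ends in every frame. Allow for roughly twice your dry range, although the actual limits must come from your images.

Oil can cloak the bridge and reach the glass. Despite their chemical similarity, silicone oil may only partly wet methylated glass, forming a ridge that pins the edge. Dry limits would clip real data, and treating the glass as lubricated would miss even more.

Plot all four quantities against height. The infused end should do nearly all the sliding, at a steady angle. On the glass, expect an almost fixed radius and an angle that falls during stretching and recovers during compression. That gives a long, sloping loop, so do not have your script search for advancing and receding plateaus.

To check the cause, use dyed oil to confirm transfer, then repeat your sessile drop volume cycle after oil reaches the glass. A wider range indicates ridge pinning. These controls matter because the ridge may be too small to see, and the evidence for it is indirect and limited to slow motion with one coating.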